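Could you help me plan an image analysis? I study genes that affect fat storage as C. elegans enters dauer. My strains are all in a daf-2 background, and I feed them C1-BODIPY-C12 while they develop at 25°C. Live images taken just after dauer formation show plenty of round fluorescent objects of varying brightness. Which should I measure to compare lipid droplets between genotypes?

Your signal comes from dye eaten before the animals stopped feeding, and it can lodge in both gut granules and lipid droplets. Which looks brighter changes with stage. Granules dominate in late non-dauer larvae, so people often exclude bright objects. In newly formed daf-2 dauers, those objects are mainly droplets, and excluding them would remove much of what you want.

That assignment rests on limited evidence, so make your first experiment a check of it. Introduce glo-4 into your background to remove gut granules. Label it and the parent strain from L1, then image both with the same settings at dauer day 0, roughly 48 hours after the shift to 25°C.

If they look alike, granules contribute little, and you should segment the round objects with the brightest included. If the mutant loses the bright objects, switch to fixed staining for droplet measurements.

Keep collection times equal across genotypes, since droplet size peaks near 32 hours, and confirm size differences with Oil Red O. Validate again before moving to older dauers or another dye.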